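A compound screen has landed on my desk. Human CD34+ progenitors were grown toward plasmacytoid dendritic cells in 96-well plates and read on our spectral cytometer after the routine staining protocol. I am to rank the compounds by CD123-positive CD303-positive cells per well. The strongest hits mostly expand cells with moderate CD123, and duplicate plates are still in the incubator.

Those hits might just expand cells that bind antibody nonspecifically, probably through CD64. Such binding can survive routine Fc blocking, and neither unmixing nor a fluorescence-minus-one control exposes it. I will compare duplicates unblocked, routinely blocked, and given human IgG, TruStain FcX, or both. I will use 2.5 µL each in 50 µL for 15 minutes at room temperature, then stain without washing. The combination should strip false CD303 signal while sparing CD123-high cells, though evidence is limited. If it does, I will rerank by CD123-high cells retaining CD303.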